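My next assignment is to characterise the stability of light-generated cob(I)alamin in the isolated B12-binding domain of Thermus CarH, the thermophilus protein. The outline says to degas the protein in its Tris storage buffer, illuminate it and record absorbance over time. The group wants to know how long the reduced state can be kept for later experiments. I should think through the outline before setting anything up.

The words that catch my eye are "Tris storage buffer". With oxygen excluded, this domain's Co(I) goes to Co(II) more rapidly in Tris than in phosphate, and the wild type finishes in around an hour at room temperature. If I followed the outline, I could easily take that hour for the protein's limit, or spend days hunting a leak.

The effect is established for this very domain, so I need no pilot comparison. I will exchange into phosphate before any light reaches the sample. For want of an optimised recipe, I will take 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. The exchange must be thorough, because one untested possibility is that Tris itself reacts with Co(I).

Then I will degas, seal and illuminate, reading 388 nm for Co(I) and 475 nm for Co(II). I expect a longer decay that still runs its course. I will give the group a working window in phosphate, with the concentration, pH and temperature written next to it.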